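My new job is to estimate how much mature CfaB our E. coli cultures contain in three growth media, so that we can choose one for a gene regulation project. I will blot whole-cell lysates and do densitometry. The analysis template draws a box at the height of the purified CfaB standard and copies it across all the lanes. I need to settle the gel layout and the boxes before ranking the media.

I must set the box height from purified CfaB mixed into CfaB-negative lysate, matched to my samples in buffer, cell density and volume. CfaB runs higher in E. coli whole-cell lysate than when purified, so the template's box could clip or miss the real band and distort my ranking. Mixing brings the standard to about the native position.

I will run 500 ng mixed beside 500 ng pure, with negative lysate alone to show background, and rank the media on the band that aligns with the mixture.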